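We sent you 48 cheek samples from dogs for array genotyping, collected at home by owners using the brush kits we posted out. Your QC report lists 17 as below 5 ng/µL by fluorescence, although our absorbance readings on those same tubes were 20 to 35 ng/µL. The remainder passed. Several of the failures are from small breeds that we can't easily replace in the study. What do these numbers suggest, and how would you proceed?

Those 17 tubes most likely contain too little intact DNA, and I would trust the fluorescence readings. The dye is selective for double-stranded DNA, whereas absorbance also counts RNA, degraded nucleic acid and some contaminants, so it often overestimates cheek extracts. With 31 samples passing, the likeliest cause is light brushing, which is especially easy in a small mouth. Next come brushes packed damp, which lets DNA degrade, and food residue or extraction carryover inflating the absorbance.

I would request new brushes from the irreplaceable dogs now and try to rescue the existing extracts meanwhile. First, we should repeat the fluorescence reading on well-mixed tubes and check the remaining volumes and fragment sizes. Intact but dilute DNA is worth concentrating, while badly degraded DNA calls for recollection. Please also check your absorbance ratios, since a 260/230 well below about 1.5 suggests carryover, and see whether the failures share an extraction batch or a long time in the post.

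A bead cleanup eluted in 10 to 15 µL will both purify and concentrate the DNA. For example, 50 µL at 4 ng/µL could give about 10 to 15 ng/µL after losses. Arrays typically call for around 200 ng but often work with less, so I would run a few of the best rescued samples first and look for call rates of about 97% or better with normal heterozygosity. Samples below about 1 ng/µL are unlikely to be worth it, and I would avoid whole genome amplification because it can drop alleles.

For recollection, send three or four small brushes per dog. Ask owners to wait an hour after food, keep dogs apart, rotate each brush firmly inside the cheek for 20 to 30 seconds, and air-dry it before posting in paper. A sponge kit with stabilising liquid is better where post is slow. For any essential dog that fails again, 0.5 to 1 mL of EDTA blood from their vet is the most dependable fallback.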